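A hasty reader would call a DNA repair mutant healthy because it works normally in a purified reaction. Yet it fails in cells, and modestly higher salt uncovers the fault, possibly by loosening already weak contacts. I take from this that two variants can look equivalent merely because neither has been challenged.

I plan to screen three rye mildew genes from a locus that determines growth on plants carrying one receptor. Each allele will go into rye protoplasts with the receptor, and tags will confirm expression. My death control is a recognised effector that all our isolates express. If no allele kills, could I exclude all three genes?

My pairs would be the forgiving buffer, comparing alleles without the challenge that might separate them. Here that challenge is the effector, so changing salt would be beside the point. I could conclude that none detectably triggers the receptor, but exclusion might discard the right gene.

The locus could encode a suppressor of the response to that conserved effector, though in rye I can only suspect it. My first plate will therefore also combine each allele with receptor and a fixed effector dose, against a neutral construct in the candidate's place. Less death with only the colonising allele, and unchanged baseline and receptor-free signals, would support suppression.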